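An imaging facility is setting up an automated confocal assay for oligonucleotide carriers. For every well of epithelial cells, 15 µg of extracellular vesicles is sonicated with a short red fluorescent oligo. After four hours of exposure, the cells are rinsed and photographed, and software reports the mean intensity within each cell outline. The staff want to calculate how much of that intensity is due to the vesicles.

Intensity is approximately B + F + V, the sum of background, free-oligo uptake, and vesicle-dependent uptake. Ultracentrifuging after loading removes F but leaves B + rV, where r is the surviving fraction of loaded material. With 15 µg, r can approach zero, so a working carrier looks inactive.

Unless you have verified recovery, add the whole mixture unspun. Because most oligo probably stays free, vesicle-free wells at the same final concentration (total input divided by well volume) give approximately B + F. Image both identically and subtract to estimate V, provided F is modest.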